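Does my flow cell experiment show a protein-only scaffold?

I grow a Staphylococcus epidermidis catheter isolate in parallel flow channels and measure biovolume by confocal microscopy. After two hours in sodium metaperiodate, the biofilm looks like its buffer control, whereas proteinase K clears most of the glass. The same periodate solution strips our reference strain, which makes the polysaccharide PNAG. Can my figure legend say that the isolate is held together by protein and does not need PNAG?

Pairing periodate with proteinase K is customary, but it can make a mixed matrix look purely proteinaceous. Some S. epidermidis biofilms need PNAG yet survive periodate, probably because oxidation opens the sugar rings and leaves the chain unbroken. Imaging does not get around that chemistry. Your reference shows that the reagent is active, but other PNAG-dependent biofilms need not respond the same way.

Add channels treated with dispersin B, which cleaves PNAG. Start from the microplate conditions of 20 µg/ml for 30 minutes at 30°C, with buffer channels rinsed at the same flow rate. Calculate percentage removal as 100 × (1 − treated biovolume/control biovolume), and compare it with replicate scatter and with known PNAG-dependent and PNAG-independent strains.

If this enzyme also detaches the isolate, your legend should say that it depends on both PNAG and protein. If it does not, and an anti-PNAG blot is negative, your proposed wording stands. Meanwhile, leave PNAG undetermined.

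Some labs never encounter this resistance, so run periodate channels alongside to see whether the two reagents disagree in your system.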